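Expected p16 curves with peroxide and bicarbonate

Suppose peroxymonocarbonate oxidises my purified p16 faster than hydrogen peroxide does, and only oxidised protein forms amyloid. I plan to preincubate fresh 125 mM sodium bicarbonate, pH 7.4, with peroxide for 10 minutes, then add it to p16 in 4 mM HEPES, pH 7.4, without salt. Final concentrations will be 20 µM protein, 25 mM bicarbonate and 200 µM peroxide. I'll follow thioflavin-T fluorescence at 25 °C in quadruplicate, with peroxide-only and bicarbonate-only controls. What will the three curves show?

It helps to work out how much peroxymonocarbonate you will have. With an equilibrium constant of roughly 0.3 per molar, 25 mM bicarbonate converts just under 1% of the peroxide, giving about 1.5 µM. The premix supplies a few times more, but that excess relaxes within minutes of dilution. Although this is well below your 20 µM protein, it is regenerated on a timescale of minutes, and peroxide is in tenfold excess, so the oxidant won't run out. If it reacts roughly a hundred times faster than peroxide, overall oxidation would be about twice as fast, or perhaps severalfold. Peroxide alone, at roughly 1 per molar per second for an ordinary thiol, would take an hour or more, so there is room for an acceleration to show.

Bicarbonate also raises the ionic strength from roughly 2 to 27 mM. Screening could help oxidised p16 assemble, and the bicarbonate-only wells can't reveal this because their protein stays reduced. It could contribute to the size of the gap, but to reverse the order, this modest amount of salt would have to inhibit assembly enough to cancel the faster oxidation, which is less likely.

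Loss of CO2 could also push the pH towards 8, since 4 mM HEPES offers little resistance. That would favour thiolate and further speed oxidation, but keeping the premix capped and the plate sealed with little headspace should limit it.

I expect peroxide plus bicarbonate to rise first, with the shortest lag and half-time. Peroxide alone should rise later and more slowly, possibly without reaching a plateau during the run, while bicarbonate alone stays near baseline. Before assigning the whole gap to peroxymonocarbonate, compare it with peroxide plus 25 mM NaCl and check the final pH.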